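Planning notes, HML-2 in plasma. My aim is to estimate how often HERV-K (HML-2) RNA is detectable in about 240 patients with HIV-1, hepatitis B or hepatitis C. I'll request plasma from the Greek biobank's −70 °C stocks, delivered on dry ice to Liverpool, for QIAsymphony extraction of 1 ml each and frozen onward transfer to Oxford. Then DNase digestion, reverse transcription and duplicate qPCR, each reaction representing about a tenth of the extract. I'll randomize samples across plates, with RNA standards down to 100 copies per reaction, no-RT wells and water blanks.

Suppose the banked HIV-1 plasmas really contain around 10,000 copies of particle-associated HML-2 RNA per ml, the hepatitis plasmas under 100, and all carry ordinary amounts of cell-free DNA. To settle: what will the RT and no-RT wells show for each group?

Our qPCR responds to any amplifiable HML-2 DNA, whether reverse-transcribed or genomic. A tenth of each extract gives us at most about 1,000 RNA copies for HIV-1 and under 10 for hepatitis.

Could handling hide that RNA? We would need to lose 90% just to reach the lowest standard. Particle-protected RNA kept at −70 °C, shipped frozen and extracted in denaturing buffer should fare much better. Even a rough two- to threefold loss leaves hundreds of copies.

What could imitate it? With dozens of proviral targets per genome, ordinary cell-free DNA contributes roughly thousands to tens of thousands of copies per reaction. Undigested, that would make everyone positive, but effective DNase treatment should reduce it to traces, and our no-RT wells reveal any remainder. With no RNA at all, we would see both wells negative, or both amplifying at similar cycles.

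So we expect HIV-1 RT wells to be clearly positive at several hundred copies, with no-RT wells negative or much later. Hepatitis RT wells should be negative or sporadically late, below the lowest standard, and their no-RT wells likewise. The design should separate the groups, and we would redigest any sample with substantial no-RT signal.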